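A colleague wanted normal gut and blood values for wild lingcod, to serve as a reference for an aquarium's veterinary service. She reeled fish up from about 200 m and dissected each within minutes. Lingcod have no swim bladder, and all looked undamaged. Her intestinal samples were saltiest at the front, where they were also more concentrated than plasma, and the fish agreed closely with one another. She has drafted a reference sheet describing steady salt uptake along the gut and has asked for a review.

The sheet needs values from recovered fish before it can describe normal lingcod. A few minutes of being dragged upward can apparently force seawater into the intestine, even without a swim bladder. That raises anterior Na⁺, Cl⁻ and osmolality and dilutes Mg²⁺, producing what looks like steady uptake. Fast dissection cannot undo it, and close agreement is to be expected when every fish was caught alike.

I recommend the following, provided the lingcod survive the ascent well.

1. Put most of the next catch directly into aerated seawater at bottom temperature, and dissect the remainder aboard for comparison.
2. Keep the live fish quiet at that temperature. Sample on several dates between roughly nine days and seven weeks, and confirm that values level off, because the shortest adequate recovery is unknown.
3. Withhold food and handling for at least the last four days. Note gut contents in both groups, since wild fish may have just eaten.
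4. Bleed, euthanise and drain each segment separately. Remove solids and use identical processing throughout.
5. Fit group, segment and their interaction, with fish as a random effect.
6. Compare each animal's gut osmolality with its plasma. They should almost match at rest. An anterior excess of around 100 mOsm/kg, with high Na⁺ and low Mg²⁺, points to seawater entry. Estimate the seawater fraction from anterior Na⁺ as (deck − recovered)/(seawater − recovered).

Capture stress can raise plasma osmolality too. To examine this, chase some recovered fish through gradually warming water for as long as an ascent takes. This omits dragging, and its effect on gut fluid is unknown, so collect that as well if numbers permit.

The revised sheet should say that recovery took place at surface pressure, which leaves a real depth effect possible. Meanwhile, she should label her values as post-capture and withdraw the uptake claim.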